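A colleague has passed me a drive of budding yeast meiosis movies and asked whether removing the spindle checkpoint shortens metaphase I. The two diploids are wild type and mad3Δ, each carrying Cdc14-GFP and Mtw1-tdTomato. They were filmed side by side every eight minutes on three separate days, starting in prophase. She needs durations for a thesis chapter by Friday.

Before scoring, I should decide whether Cdc14 release can stand for anaphase I here. It misleads in mad1Δ and mad2Δ meiosis, where it often comes before the kinetochores split, and those strains call for scoring bulk Rec8 loss. Her deletion is mad3Δ, which preserves the order of events. The standard marker is appropriate, and these movies contain what I need.

1. I'll hide the genotype labels and follow each cell that is visible from prophase onward, noting any that drift away or are unfinished when filming ends.

2. I'll mark prophase exit, t0, at the frame where the dispersed Mtw1 signal gathers into one cluster.

3. I'll mark metaphase I entry, t1, when that cluster becomes two.

4. I'll mark anaphase I onset, t2, at the first frame showing Cdc14 release from the nucleolus, applying the same criterion to both strains.

5. For every cell I'll calculate t2 − t1, which answers her question. I'll list t1 − t0 and t2 − t0 next to it so she can describe the whole progression.

6. As routine quality control, I'll replay cells with unusual values to look for tracking mistakes. An odd duration alone is no reason to discard one.

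7. I'll restore the labels, plot the individual durations by genotype and day, and calculate the difference between strains within each day. Then I'll report the average difference with its uncertainty, treating days as the replicates. The legend will give the eight-minute spacing, since each event is located only to within a frame.

I expect a shorter metaphase in the mutant, but the scoring will have to show that. No new strains or microscope time are needed, so I can start on the first day's movies this afternoon.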